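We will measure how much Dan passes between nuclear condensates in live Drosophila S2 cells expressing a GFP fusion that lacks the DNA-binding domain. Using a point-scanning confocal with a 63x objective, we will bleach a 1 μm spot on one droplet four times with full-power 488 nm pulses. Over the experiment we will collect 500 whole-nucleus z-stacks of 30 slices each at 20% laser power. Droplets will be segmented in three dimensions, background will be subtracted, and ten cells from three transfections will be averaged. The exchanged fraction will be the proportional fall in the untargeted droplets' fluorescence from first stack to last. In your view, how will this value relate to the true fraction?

I need to compare the fluorescence destroyed by the targeted pulses with that destroyed by watching. If the targeted droplet holds roughly a tenth of the nuclear GFP, bleaching it can lower the others by only about 10% through exchange, or a few times that if it refills between pulses.

Imaging involves 500 × 30, or 15,000, scans at a fifth of full power. Each scan also illuminates planes above and below the focus. Losing only 0.1% per stack removes about 40% by the end, and losing 0.5% removes over 90%. The actual rate depends on the instrument, but just 0.02% per stack would rival a 10% exchange signal. Exchange also levels off once the droplets equilibrate, while imaging keeps bleaching them. Background subtraction and averaging correct none of this.

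Stray light from four brief, localised pulses worries me much less, except for droplets immediately beside, above or below the target.

I expect the value to substantially overestimate the true exchanged fraction, with a large fall even if no Dan moves. I would use far fewer stacks at lower power, divide by the decay in identically imaged cells given no bleach pulses, and compare the corrected loss with recovery in the targeted droplet.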